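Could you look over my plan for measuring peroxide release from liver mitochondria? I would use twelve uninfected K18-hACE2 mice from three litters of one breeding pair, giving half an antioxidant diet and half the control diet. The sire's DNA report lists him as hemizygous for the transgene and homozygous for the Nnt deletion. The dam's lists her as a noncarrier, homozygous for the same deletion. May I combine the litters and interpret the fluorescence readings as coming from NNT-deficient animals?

Yes, you may. Trouble arises when NNT status is inferred from the strain name, because Jackson-derived K18-hACE2 mice can carry intact Nnt despite being called C57BL/6J. Your inference rests on the parents' DNA. Both are verified deletion homozygotes, so every pup inherits two deleted copies and needs no Nnt test of its own.

Randomize the diets within litter and sex, run both diet groups on every assay day, and normalize peroxide release to mitochondrial protein. Then analyze all twelve together as NNT-deficient mice, with litter as a blocking factor.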